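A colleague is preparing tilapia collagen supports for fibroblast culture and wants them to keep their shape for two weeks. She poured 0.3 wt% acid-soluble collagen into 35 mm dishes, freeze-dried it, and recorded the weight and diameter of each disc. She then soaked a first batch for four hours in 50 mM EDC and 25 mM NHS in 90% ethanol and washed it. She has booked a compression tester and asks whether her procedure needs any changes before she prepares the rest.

Her NHS:EDC molar ratio of 0.5 would deserve attention if she were turning dissolved, acidic collagen directly into clear gels and tuning their stiffness by dose. In that setting, ratios of 0.5–1 give an irregular response, and a ratio of 0.1 with about 22–100 mM EDC is the better starting point.

Her discs, however, were freeze-dried before they met the reagents. They are already solid sponges, and the chemistry only has to stabilize an existing network. Her ratio is a normal choice for that job, and she should continue as planned.

1. Weigh and measure each dry disc, and reserve a few untreated ones as controls.
2. Prepare 50 mM EDC and 25 mM NHS in 90% ethanol just before use. EDC degrades in the presence of water, and the ethanol limits swelling while crosslinks form.
3. Immerse the discs fully, using the same bath volume per milligram of collagen. Release any trapped air so that the liquid reaches the interior.
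4. Rock them gently in a covered container for four hours at room temperature.
5. Wash in 0.1 M disodium hydrogen phosphate for about two hours, changing it once, to hydrolyze remaining activated groups. Rinse repeatedly in water to remove residues.
6. Disinfect in 70% ethanol, rinse thoroughly in sterile PBS, and equilibrate in medium before seeding.
7. Compress fully hydrated spare discs at a fixed rate and temperature, calculating the modulus over the same strain range each time.
8. Keep treated and untreated discs in medium at 37 °C for two weeks, following their diameter and comparing their rinsed, dried weights at the end.

The last step answers her practical question directly. If the treated discs hold their shape, she can confirm that they also do so with fibroblasts on them and keep the recipe as it stands.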